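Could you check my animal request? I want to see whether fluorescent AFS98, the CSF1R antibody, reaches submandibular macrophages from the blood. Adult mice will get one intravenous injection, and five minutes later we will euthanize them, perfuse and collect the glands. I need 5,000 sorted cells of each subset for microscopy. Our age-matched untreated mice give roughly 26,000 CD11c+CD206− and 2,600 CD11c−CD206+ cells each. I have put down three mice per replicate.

Size the pool on your normal CD206+ yield, since that is the smaller one. With a safety factor of 1.5, you need 7,500 cells, and 7,500 ÷ 2,600 rounds up to three mice. The same animals will provide about 78,000 CD11c+ cells, so your request is right.

Untreated yields become unreliable when AFS98 has had days to act. In that setting, CD11c+ cells are markedly depleted, and labs disagree about how many CD206+ cells remain, so you would check each subset in a pilot. Your glands come out after five minutes, which is too soon for loss of CSF1R signaling to remove macrophages. Your existing yields apply.

Pool three mice for each replicate and use your established digestion and gates. Sort both subsets regardless of their antibody fluorescence, so that you do not select for the outcome you want to measure. Prepare matching pools from mice given a fluorescent isotype control to assess nonspecific uptake, and image everything with the same settings.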